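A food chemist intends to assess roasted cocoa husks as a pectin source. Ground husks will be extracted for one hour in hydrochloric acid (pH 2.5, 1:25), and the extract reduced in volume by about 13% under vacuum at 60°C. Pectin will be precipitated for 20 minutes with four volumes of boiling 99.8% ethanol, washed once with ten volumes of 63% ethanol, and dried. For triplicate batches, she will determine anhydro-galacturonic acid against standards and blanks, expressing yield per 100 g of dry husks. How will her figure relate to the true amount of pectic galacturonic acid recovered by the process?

The obvious reading is that her figure will be a fair estimate of the pectic galacturonic acid recovered. Acid releases pectin from the husks, four volumes of ethanol bring the mixture to roughly 80% and precipitate the polymer, and the calibrated assay measures its galacturonic acid.

What might undo this is the single wash. Cocoa husks also release neutral sugars, polyphenols and protein, and some will remain in the dried precipitate. If she reported the weight of that solid as pectin, they would inflate the yield. However, she is measuring galacturonic acid and dividing by the starting weight of dry husks. Extra material raises the precipitate's mass and lowers its percentage of galacturonic acid in proportion, leaving the product unchanged. For example, 8 g at 50% and 10 g at 40% both contain 4 g.

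To distort her figure, the impurities would have to contribute substantially to the assay signal. Neutral sugars and pigments can add some colour in colorimetric methods, but most free sugars and small phenolics stay in the ethanol or leave in the ten-volume wash. The remaining sugars respond much more weakly than uronic acids, and sample blanks correct for background colour.

The straightforward reading holds. Her result should match the pectic galacturonic acid recovered per 100 g of dry husks, within ordinary analytical error, with the triplicates showing how much it varies between batches.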